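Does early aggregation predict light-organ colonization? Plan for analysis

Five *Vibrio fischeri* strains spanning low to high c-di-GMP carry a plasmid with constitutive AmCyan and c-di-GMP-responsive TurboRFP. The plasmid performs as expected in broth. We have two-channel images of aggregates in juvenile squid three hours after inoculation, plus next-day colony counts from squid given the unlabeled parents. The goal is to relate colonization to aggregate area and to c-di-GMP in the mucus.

Both predictors need validation before any model is fitted. Reporter expression increases with c-di-GMP, and a strongly inducing strain may form small, loose groups in the host despite behaving well in broth. Its colony counts would then be paired with an area that its unlabeled parent does not produce, which could flatten or reverse the relationship. Resegmenting the cyan images cannot undo this.

1. **Obtain reference morphology.** We will build a version of each strain carrying only constitutive GFP. GFP and sensor versions will go into separate squid at matched doses, with imaging at three hours.
2. **Define the size predictor.** Every area and count in the model will come from GFP animals, including those with no aggregates. These groups get most of the squid, since size differences may stay marginal even with about a hundred per strain.
3. **Check each sensor strain.** We will compare area, number and compactness between versions, beginning with the strongest inducer. A match in wild type clears only wild type.
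4. **Resolve mismatches.** A constitutive mCherry version will show which construct is the outlier.
5. **Define the signal predictor.** For matching strains, we will outline aggregates in cyan and calculate (red − red background)/(cyan − cyan background).
6. **Handle failures.** Other strains will be listed as not reliably measured in the host and omitted from the signal analysis, while remaining in the size analysis. Their readings in broth and inoculation seawater will appear separately as indirect evidence.
7. **Test dependence.** In sensor-free high-c-di-GMP strains, we will express a heterologous phosphodiesterase and look for rescue against an empty vector.

We will then relate colonization to each predictor at the strain level, treating five points as descriptive. Evidence for sensor interference is qualitative and narrow, with no established mechanism or threshold, so step 3 decides whether it applies to our strains.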